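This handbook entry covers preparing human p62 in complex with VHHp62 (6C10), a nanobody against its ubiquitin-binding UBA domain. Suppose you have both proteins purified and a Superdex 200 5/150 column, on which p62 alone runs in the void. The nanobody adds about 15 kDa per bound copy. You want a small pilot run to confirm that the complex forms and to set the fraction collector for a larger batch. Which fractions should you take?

Elution position reports the size of the whole particle, so a binder that dismantles an assembly makes it elute later despite adding mass. 6C10 does this to p62, by an unknown mechanism, even though p62 oligomerizes through the distant PB1 domain. Collecting only the void can lose your complex.

1. Mix 12.5 µM p62 with 0–8 molar equivalents of nanobody and hold for 2 h at 4 °C. The series shows how the shift depends on dose.
2. Inject 10 µL of each at 0.3 mL/min, and **keep every fraction**, since the complex moves out of the void.
3. Run nanobody alone, so that you can recognize its peak.
4. Run 50 µM p62 K7A/D69A. This assembly-defective mutant marks roughly where disrupted p62 elutes.
5. Examine the fractions and input on gels. Precipitation can also shrink the void peak, and proteolysis can also produce late peaks.
6. Read intact, later-eluting p62 as disrupted, and nanobody-bound p62 in the void as surviving large assemblies.

For the larger batch, collect the whole run and pool the fractions containing both intact p62 and nanobody.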